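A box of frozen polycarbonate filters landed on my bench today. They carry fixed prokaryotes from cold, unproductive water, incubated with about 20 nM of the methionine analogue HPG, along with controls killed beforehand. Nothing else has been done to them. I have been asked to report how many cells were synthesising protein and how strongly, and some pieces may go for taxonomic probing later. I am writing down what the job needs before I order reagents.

Above all, I must click the filters while they are still free of agarose, and do it with picolyl azide. Slow cells contain little HPG, so my count depends on lifting a small signal above background. The customary early embedding would about double that background, possibly by trapping dye. Standard azide would cost me around half my positives, even with more copper, whereas picolyl azide chelates copper and reacts more efficiently.

1. I will cut wedges from samples and killed controls, keeping some for initial cell counts. Enzymatic permeabilisation seems unnecessary for clicking.
2. Each wedge gets 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide, for 30 minutes, dark, at room temperature.
3. I will rinse three times in about 20 ml of ultrapure water and allow 10 minutes of drying at 37 °C.
4. Pieces meant for CARD-FISH can now be embedded in 0.1% low-melting agarose, permeabilised and hybridised.
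5. Unless the cells are bright, I will put wedges cell-side down on slides thinly coated with 3% gelatine, let them dry and lift off the membrane. This should lower background about threefold and keep most cells, while freeze transfer can lose half or more. I will inspect the peeled filter and compare against initial counts, remembering that fragments can inflate totals by a tenth to a fifth.
6. I will image at least 800 DAPI-stained cells per replicate at a single exposure, trying two seconds first and checking saturation. A positive needs both DAPI and HPG signals, with the threshold leaving under 2% of killed cells positive.
7. I will report the positive percentage and calculate each cell's activity as mean grey value × signal area / incubation hours.

The evidence behind this is thin and does not validate the whole sequence with CARD-FISH, so I will check cell and signal retention on spare wedges. If positives are scarce, I will examine background and chemistry before calling the community inactive.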